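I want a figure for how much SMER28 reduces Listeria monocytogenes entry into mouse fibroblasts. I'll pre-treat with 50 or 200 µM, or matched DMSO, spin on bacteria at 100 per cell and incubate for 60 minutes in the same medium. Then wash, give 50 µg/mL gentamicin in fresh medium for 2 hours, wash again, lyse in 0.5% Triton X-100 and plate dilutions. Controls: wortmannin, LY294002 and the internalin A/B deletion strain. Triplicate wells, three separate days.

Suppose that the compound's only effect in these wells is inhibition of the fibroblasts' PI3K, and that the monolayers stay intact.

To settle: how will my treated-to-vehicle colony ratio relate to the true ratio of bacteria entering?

The bacteria share the medium with SMER28, at up to 200 µM, for the 60-minute infection. Colony counts cannot distinguish a bacterium that failed to enter from one that was killed, so direct antibacterial activity would look like blocked entry. That would require the compound to act on Listeria itself, however, and here its only effect is on the fibroblasts' PI3K. The inoculum is therefore equally viable in treated and vehicle wells.

The remaining steps treat both groups alike. Gentamicin kills extracellular bacteria, and intact monolayers mean that comparable numbers of cells are lysed. Some intracellular multiplication can occur before lysis, but the interval is short and SMER28 has been washed out, so this should scale both counts by about the same factor, which cancels in the ratio.

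PI3K inhibition should reduce entry, because uptake into mouse fibroblasts depends substantially on InlB signalling through Met and PI3K. Wortmannin and LY294002 show how much entry is sensitive to that pathway, and the deletion strain shows the internalin-independent background.

The treated-to-vehicle colony ratio will approximate the true entry ratio, within ordinary plating and day-to-day error. Calculate it for each dose against matched DMSO on each day, then summarise across the three days. Percentage reduction is 100 × (1 − ratio), so a ratio of 0.30, for example, means about 70% less entry.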